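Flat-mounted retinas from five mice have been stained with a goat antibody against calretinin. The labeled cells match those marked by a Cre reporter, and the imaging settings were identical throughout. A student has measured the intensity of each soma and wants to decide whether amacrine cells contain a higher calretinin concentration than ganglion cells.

**Does matching the reporter make brightness trustworthy?**

No. It establishes which cells are positive. A specific antibody can still understain one type, perhaps through epitope masking, and reverse the ranking in every mouse.

**What should the student do?**

The student should co-stain with a calretinin antibody from another host, ideally recognizing another epitope, and compare the types separately with each.

**When does a difference count as expression?**

Both antibodies must show the same direction, with disagreement small relative to the effect. Otherwise, report only labeling intensity and seek antibody-independent evidence.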